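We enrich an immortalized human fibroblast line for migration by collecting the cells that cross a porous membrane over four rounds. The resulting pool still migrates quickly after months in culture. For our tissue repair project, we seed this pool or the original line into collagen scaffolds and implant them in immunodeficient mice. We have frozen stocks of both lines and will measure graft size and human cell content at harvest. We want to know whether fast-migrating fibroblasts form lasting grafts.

Graft size alone cannot answer this. A pool can stay fast for months while retaining many parental-like cells, and the mouse selects again. Those cells could supply nearly all the human tissue, so compare what you implant with what you recover.

1. Find a heritable marker before implanting. Compare both lines by DNA-content flow cytometry and copy-number profiling. Sort distinct peaks and profile them separately, because bulk profiles blur mixtures. If nothing distinguishes them, consider barcoding characterized clones.

2. Measure each subpopulation's share of the actual implant batch, because proportions drift in culture. Identify each by its DNA index, which is its G1 peak position divided by that of diploid human lymphocytes.

3. Check ambiguous peaks. A near-tetraploid G1 peak can overlap the parental G2/M peak, so exclude doublets and look for its own G2/M peak at twice the signal. Do not interpret shifts within the coefficient of variation, roughly 2–4%.

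4. Keep unfixed tissue from every graft, since each may differ. Freeze some for DNA. Mince the rest in 0.1 M citric acid with 0.5% Tween-20 to release nuclei, filter through 50 µm mesh, and stain with DAPI.

5. Divide each subpopulation's count by the total count of human nuclei, and compare this fraction with its share at implantation. This is the deciding comparison. Exclude mouse nuclei, whose peak lies below that of human lymphocytes, because they would dilute the fractions.

6. Confirm ancestry with a second marker, because ploidy can change. An amplification unique to parental-like cells points to their outgrowth rather than chromosome loss by the selected cells.

7. Credit only the populations recovered. Without composition data, report that the pool engrafted and that the cells responsible are unknown.

8. If a subpopulation is depleted, purify or clone it, retest migration, and implant it alone. Depletion shows only a disadvantage in that mixture and host.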